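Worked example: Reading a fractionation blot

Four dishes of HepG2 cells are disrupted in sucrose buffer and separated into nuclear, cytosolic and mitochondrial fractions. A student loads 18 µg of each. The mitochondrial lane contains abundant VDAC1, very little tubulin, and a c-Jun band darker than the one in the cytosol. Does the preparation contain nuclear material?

This blot cannot tell us. Both c-Jun and its relative Jun-D have a mitochondrial pool in HepG2, so the pattern is expected even when nuclei have been fully removed. The student must probe the same fractions for histone H3, which packages nuclear DNA. Intense nuclear H3, with virtually none in the mitochondrial lane after prolonged exposure, means the preparation passes despite its c-Jun. Only a clear mitochondrial H3 band warrants repeating the nuclear spin. Centrifuging merely to eliminate c-Jun would waste mitochondria without removing the signal.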